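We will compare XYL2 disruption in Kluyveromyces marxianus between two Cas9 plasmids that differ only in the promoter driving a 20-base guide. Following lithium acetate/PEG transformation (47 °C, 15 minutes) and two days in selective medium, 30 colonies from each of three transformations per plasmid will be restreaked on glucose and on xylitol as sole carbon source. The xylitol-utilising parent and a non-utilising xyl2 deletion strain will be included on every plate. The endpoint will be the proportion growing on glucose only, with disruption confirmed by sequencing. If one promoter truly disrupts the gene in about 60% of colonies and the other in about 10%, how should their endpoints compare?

What my plates actually detect is whether a colony can live on xylitol, which requires uptake, oxidation by the XYL2 dehydrogenase, and respiration. The parent and deletion strains on every plate show that the medium distinguishes a working gene from a missing one.

Could I get growth on glucose only without any cutting? Heat shock or the burden of Cas9 might weaken cells, and a respiratory defect would mimic disruption. But the heat shock is brief, this yeast is thermotolerant and does not readily form petites, and the cells have two days to recover. Both plasmids also carry the same Cas9 and receive the same treatment. With no editing, I would expect nearly every colony to grow on both sugars' plates, glucose and xylitol alike. Even a 5% background would only shift the results to about 62% and 15%, and sequencing would expose those colonies as having intact XYL2.

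Could real disruption be hidden? A mixed colony containing unedited cells would grow on xylitol, as might one with a harmless in-frame change. Two days of selection before colonies are isolated should limit mixing, and most small indels shift the reading frame. I might lose a few positives, but erasing the difference would require hiding about five in six from the better promoter alone, which is implausible.

I therefore expect the endpoints to track the true frequencies, at about 60% and 10%. That is roughly 18 versus 3 glucose-only colonies per 30, or 54 versus 9 of the 90 per plasmid, a clear difference of about sixfold.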